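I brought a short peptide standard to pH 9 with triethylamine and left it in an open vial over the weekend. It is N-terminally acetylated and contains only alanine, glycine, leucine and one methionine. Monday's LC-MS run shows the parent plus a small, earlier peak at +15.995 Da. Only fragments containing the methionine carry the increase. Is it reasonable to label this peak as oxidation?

Yes, label it methionine sulfoxide. The concern with trialkylamines arises when a peptide has a free amine. Even fresh or distilled reagent can contain aldehyde that adds 12, 26 or 40 Da to N-termini, for trimethylamine, triethylamine or tripropylamine respectively, and pretreatment with a primary amine suppresses this. Your peptide is acetylated and has no lysine, so it offers no amine for that condensation and needs no such treatment. One added oxygen, located on methionine, with earlier elution supports the usual reading. Integrate both peaks and report the relative oxidized signal.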